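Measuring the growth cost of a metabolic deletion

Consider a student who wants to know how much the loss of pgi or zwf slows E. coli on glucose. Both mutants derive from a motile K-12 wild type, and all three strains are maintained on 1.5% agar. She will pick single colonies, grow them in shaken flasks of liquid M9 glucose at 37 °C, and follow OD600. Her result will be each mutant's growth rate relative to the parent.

The first instinct is to compare the mutants with the wild type they came from, and here it is correct. A different parent is called for when the measurement is the shape of colonies founded by single cells on membrane filters. In that setting, hard agar fails to keep at least one motile K-12 strain symmetric, and a ΔfliC background is the default because removing flagellin gives that strain regular, reproducible colonies.

This student's measurements all come from shaken liquid. The plates merely supply inocula, and no colony outline enters the calculation. There is consequently no shape variation for a flagellin deletion to remove.

She should start at least three independent cultures per strain, adapt them to M9 glucose, and dilute them into fresh, warm medium. After subtracting the blank, she should plot ln(OD600) against time, using exponential-phase readings within the instrument's linear range. The slope is the growth rate, μ, and the doubling time is ln(2)/μ. She should keep the motile parent and report each mutant's μ divided by the wild-type value.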